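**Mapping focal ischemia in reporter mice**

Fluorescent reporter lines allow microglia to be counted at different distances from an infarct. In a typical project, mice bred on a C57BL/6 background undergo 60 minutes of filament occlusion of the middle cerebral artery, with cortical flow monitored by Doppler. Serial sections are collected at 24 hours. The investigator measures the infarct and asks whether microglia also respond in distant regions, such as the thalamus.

A response is remote only if the region escaped ischemia. Conventional surgery closes the common carotid, yet in about half of C57BL/6 mice that vessel sustains the posterior cerebral artery. Closure can thus infarct the thalamus and hippocampus directly and roughly double the lesion, unnoticed by the cortical probe.

Three measures together protect the comparison. The common and internal carotids remain open throughout. The pterygopalatine artery is reversibly tied to restrict collateral flow. The filament carries only 1.5 mm of coating, so that it is unlikely to block the posterior artery's origin.

For a 20–26 g mouse, pass a 0.23 mm filament through the external carotid stump until flow drops sharply, aiming for a reduction exceeding 80%. Secure it at the stump. After the hour, withdraw it, close the stump, and free the pterygopalatine artery.

Support for this technique comes from young males and varies between laboratories. Validate each reporter line by examining posterior sections for infarction before interpreting cell counts, and recheck coating length and carotid patency if any appears.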